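Does finding an enzyme tell you that its effects will follow? Mice lacking Wnt secretion from their vessel linings keep some liver cells that stain for the enzyme activating carbon tetrachloride. Yet one dose leaves no detectable damage. Possibly those cells activate too little to die.

And does an intact-looking chromosome prove repair? In certain Arabidopsis double mutants, chromosomes pass inspection at the first meiotic division and fragment at the second, probably once cohesion stops holding the pieces. Each observation is correct, but it comes before the outcome that we care about.

Keep those in mind for this one.

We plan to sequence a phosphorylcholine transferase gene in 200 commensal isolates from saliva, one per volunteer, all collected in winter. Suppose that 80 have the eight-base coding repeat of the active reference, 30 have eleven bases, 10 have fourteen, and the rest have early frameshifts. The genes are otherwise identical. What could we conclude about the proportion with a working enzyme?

We would be measuring permission to make something and drawing conclusions about its performance. Any failure between the two gets counted as a success. The reading frame is our stain, or our first division, while transfer of phosphorylcholine is the outcome still unseen. Add up everything in frame and you announce 60 percent, a majority that may not exist.

Remember that the repeat encodes amino acids. In this transferase, going from eight bases to eleven inserts one glycine and removes all detectable modification. The explanation is unknown, and it doesn't settle fourteen. So list those 40 isolates as unresolved, and report 40 to 60 percent predicted active, expecting the lower end. Then assay several isolates of each length with active and frameshifted controls. Recheck their tracts, confirm that the acceptor is there, and move a length into the ON count only when it consistently yields product.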